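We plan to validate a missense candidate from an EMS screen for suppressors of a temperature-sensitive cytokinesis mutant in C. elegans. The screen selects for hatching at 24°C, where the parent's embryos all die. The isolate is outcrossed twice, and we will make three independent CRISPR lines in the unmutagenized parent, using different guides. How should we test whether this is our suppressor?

Off-target editing is the usual worry, but independent lines made with different guides cover that.

I would think harder about the pass mark, which was set by one subject and will now be applied to a possibly weaker one. Below its threshold, a system that can respond looks just like one that cannot. In cancer cells, a dose of CX-5461 that normally raises the stress protein p53 can do nothing when glutamine is missing, for unknown reasons, although a higher dose can restore the response.

Your pass mark is hatching at 24°C. The isolate meets it with its whole genome, which may include helper variants even after two outcrosses. The edited lines will lack those, so their embryos could divide better and still die, and you would discard a real suppressor.

Test slightly cooler conditions too, since half a degree can reveal rescue. Step the parent down by 0.5°C until survivors begin to appear, then fix your series before scoring any edits, starting with 24, 23.5 and 23°C. Run parent, isolate and edited lines together, measure temperature at the plates, and compare each mother's hatched fraction within each temperature. Also revert the candidate in the isolate. Rescue only at the cooler settings means a partial suppressor. Reject the candidate only if reversion changes nothing and the edit fails even where the parent starts to survive.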